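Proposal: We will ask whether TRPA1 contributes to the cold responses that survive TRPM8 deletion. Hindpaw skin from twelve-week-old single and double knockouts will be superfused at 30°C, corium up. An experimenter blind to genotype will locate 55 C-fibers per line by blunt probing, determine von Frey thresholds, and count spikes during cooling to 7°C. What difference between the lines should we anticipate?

Review: The aim covers every surviving response, while the evidence will come from a modest number of fibers chosen without regard to cold. Whenever the strongest activity is concentrated in a few members of a population, small samples tend to leave those members out. Two populations that differ mainly in those few then appear identical.

I would therefore anticipate little difference in spikes per responding fiber, whether or not TRPA1 matters, although fewer fibers may respond in the double knockouts. Probing will supply the common, weak responders, which fire similarly in both lines. Single knockouts also have an uncommon class that starts firing near 32°C, responds vigorously and adapts quickly. It may be depleted in double knockouts, although that rests on few recordings. You risk understating the residual response and dismissing TRPA1 without having recorded the relevant fibers.

Fifty-five mechanically located units can miss this class even when its members respond to touch, probably because of their rarity. Please keep that sample for prevalence and add an ice search to each genotype. Raise the bath to 33–35°C for both searches, as your present baseline is already below these fibers' threshold. Move a small ice cube slowly over the corium, without contact, listening for immediate firing that ends soon after withdrawal. Isolate each unit and rewarm it before the controlled ramp. Screen at least 100 filaments per line, and plot the results by search method. If the strong class seems depleted after equal effort, test its dependence on TRPA1 pharmacologically.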